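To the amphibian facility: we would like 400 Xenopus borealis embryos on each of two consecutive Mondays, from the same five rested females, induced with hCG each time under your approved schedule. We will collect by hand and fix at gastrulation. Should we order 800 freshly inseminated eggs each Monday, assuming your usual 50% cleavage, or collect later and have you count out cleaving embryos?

Your second order comes from animals used a week earlier. With such repeat collections, a full quantity is no assurance of the usual working fraction, so an order specified by input can quietly underdeliver.

We might easily supply 800 eggs and leave you with only about 260 embryos. That estimate comes from laevis, whose rested females lay about as many eggs on re-induction at seven days, but may reach only two-thirds of their previous cleavage proportion. The drop is unexplained, less certain than the yield, and merely a suspicion in borealis.

Please take the counted embryos. On the second Monday we'll inseminate about 1,250 eggs in separate clutches, score early and top up if necessary. We'll also log egg numbers and cleavage, alongside rested females given the same sperm, to learn whether this species needs the extra.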